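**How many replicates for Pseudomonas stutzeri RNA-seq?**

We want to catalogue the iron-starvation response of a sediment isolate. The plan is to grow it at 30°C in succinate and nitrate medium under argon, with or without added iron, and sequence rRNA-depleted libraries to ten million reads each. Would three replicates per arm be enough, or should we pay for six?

**Best answer**

The number depends on the size of the effect, and your treatment removes something that the cells may need to produce any effect. When a nutrient both controls a response and sustains the metabolism behind it, severe deprivation can leave that response almost silent.

Under argon, your isolate will depend on the iron-rich enzymes of denitrification. If it stalls, six replicates could give you a very precise catalogue of growth arrest, with the iron-uptake genes largely missing.

This can happen in nitrate-respiring P. aeruginosa, probably because of that heavy iron demand. Omitting iron can nearly arrest growth yet barely induce PrrF or pvdS, while adding the Fe(II)-binding protein calprotectin to replete medium permits growth and strongly induces both. Neither a low yield nor low cellular iron therefore proves that cells are responding. Findings are mixed across labs, and for your species this is only a suspicion.

Settle it by qPCR before buying libraries. From a replete preculture, set up your omission condition alongside 0, 10 and 20 µM calprotectin in medium containing 5 µM Fe(II) and 1 mM calcium. Measure viable counts, your isolate's PrrF counterpart and feoB. Include zinc and manganese uptake markers, since the protein binds those metals too. If omission gives growth and induction, keep it. Otherwise, take the lowest dose that induces PrrF while counts still rise, and calculate replication from that condition's effect size and scatter.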